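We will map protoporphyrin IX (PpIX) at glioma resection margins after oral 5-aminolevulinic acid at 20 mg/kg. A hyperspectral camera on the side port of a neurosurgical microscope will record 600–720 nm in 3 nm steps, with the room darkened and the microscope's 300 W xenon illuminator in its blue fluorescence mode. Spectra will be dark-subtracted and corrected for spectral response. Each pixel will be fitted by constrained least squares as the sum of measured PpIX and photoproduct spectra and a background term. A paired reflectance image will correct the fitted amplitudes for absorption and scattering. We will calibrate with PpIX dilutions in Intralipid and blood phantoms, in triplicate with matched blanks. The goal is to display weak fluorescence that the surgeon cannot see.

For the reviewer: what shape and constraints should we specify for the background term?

At the weak margins this proposal targets, the background may exceed the PpIX signal, so small errors in its shape could become apparent tumour. Dark subtraction and the darkened room should deal with detector offset and ambient light. Neither removes light that appears only when the illuminator is on.

That light has at least two likely sources. Tissue autofluorescence from flavins, lipofuscin and other compounds should give a broad, mostly falling tail across 600 to 720 nm. The xenon lamp also produces abundant red light, and even a tiny fraction passing the blue filter could reflect from tissue and rival weak fluorescence. This leakage would carry the structure of the lamp and filters, multiplied by tissue reflectance, which rises steeply above 600 nm as haemoglobin absorption falls. The combination could form a shoulder or hump near the PpIX peak. I cannot tell how large it is in this microscope, but a simple declining curve would not describe it.

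The reflectance correction cannot repair such an error, because it rescales amplitudes after the light has been assigned. Matched blanks would contain leakage, but would not reproduce brain autofluorescence or its variation between pixels.

A freely bending polynomial or spline has the opposite weakness. This window offers little baseline free of porphyrin emission, so a flexible curve could absorb real signal. That is a particular risk because PpIX in tissue can emit near 620 nm as well as 634 nm, and a reference measured in Intralipid may underrepresent the former. The PpIX basis should cover both forms so that neither is counted as background.

I would specify the background as the sum of two measured shapes, each with a non-negative amplitude and no free offset or curvature. One is autofluorescence from brain tissue unexposed to 5-ALA. The other is the spectrum recorded from a non-fluorescent white standard through the actual microscope in blue mode, multiplied by each pixel's paired reflectance. If that measurement shows negligible leakage, its term can be dropped. I am fairly confident in this form, but would require the display threshold to be set from the apparent PpIX it returns in separate unexposed tissue with varying blood content.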